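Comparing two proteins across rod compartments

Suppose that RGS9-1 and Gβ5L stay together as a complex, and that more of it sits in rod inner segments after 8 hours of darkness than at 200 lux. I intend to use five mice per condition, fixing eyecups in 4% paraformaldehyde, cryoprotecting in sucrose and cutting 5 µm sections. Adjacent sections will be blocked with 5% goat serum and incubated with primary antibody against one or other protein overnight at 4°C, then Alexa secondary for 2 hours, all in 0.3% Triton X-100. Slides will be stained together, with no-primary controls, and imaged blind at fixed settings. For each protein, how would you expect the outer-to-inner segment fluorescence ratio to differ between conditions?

I start from what immunofluorescence relies on, which is that antibodies reach a similar fraction of their target in the samples being compared. Rod outer segments are tightly packed membrane stacks, so they may stain less efficiently than inner segments. However, 5 µm sections cut many rods open, and an overnight incubation in Triton gives good access. Any remaining constant penalty would scale the ratio in both conditions without changing the direction of the difference.

Could lighting itself alter access, by changing the complex's shape or binding partners? That is possible, and it would matter more if I were trying to prove movement from staining alone. Here I am taking redistribution as given, so masking would have to oppose it and be large enough to cancel it. If the true ratio halved in darkness, for example, relative detection in outer segments would have to double, and do so for both antibodies to hide both shifts. I see nothing here that suggests this.

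I also wonder whether the dark distribution will survive until fixation, since a living eyecup still responds to light. Dissecting and starting fixation under infrared illumination deals with that in the usual way. Once crosslinked, the proteins should stay put through sucrose and staining.

I would therefore expect the outer-to-inner segment fluorescence ratio to be lower after 8 hours of darkness and higher at 200 lux, for both RGS9-1 and Gβ5L. The two should shift together across adjacent sections from the same mice. Their absolute ratios need not match, because the antibodies differ in access and background, and the dark ratio need not fall below one.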